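When you map 4-thiouridine RNA–protein crosslinks by mass spectrometry after nuclease P1 digestion and TiO₂ enrichment, the most frequently identified adduct carries two phosphates. Because P1 leaves 5′-monophosphates, you would expect 4-thio-UMP − H₂S (+306.0253 Da) to lead. It is outnumbered by 4-thio-UMP − H₂S + HPO₃ (+385.9916 Da).

It is tempting to blame phosphopeptides, which TiO₂ also enriches, but the extra mass arises mainly because the nucleotide carries a second phosphate. Lambda protein phosphatase cuts ordinary phosphopeptide identifications about tenfold, yet the two-phosphate adduct remains the most frequent. How the nucleotide ends up with that phosphate isn't established.

This holds for yeast labelled with 4-thiouracil, crosslinked at 350 nm and digested twice with P1, overnight and then for 24 hours, before TiO₂ enrichment. TiO₂ may favour two-phosphate species, and the ranking isn't established for other enrichment methods, digestion conditions, organisms or 254 nm crosslinking. In those settings, check for the extra phosphate before excluding it. P1 still yields 5′-monophosphates from ordinary RNA, and the monophosphate adduct still belongs in your search.

Start by searching for +385.9916 Da alongside +306.0253 Da, which makes sense whether digestion or enrichment drives the ranking. Allow two missed trypsin cleavages, because most crosslinked peptides have one or two. The net gain from adding this adduct isn't established, so search your data with and without it at a 1% false discovery rate (FDR). It is working if you gain matches with convincing fragment coverage.

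As a starting point for fragment matching, treat the adducts as cleavable, so that peptide fragments can retain nucleotide remnants such as +94.0167, +226.0590 and +306.0253 Da. Try several remnant lists, and keep the one giving the most matches at 1% FDR. An advantage over a non-cleavable search isn't established, so compare their match counts at the same FDR.

To check for miscalled phosphopeptides, run a lambda phosphatase sample beside a mock-treated one. Before TiO₂ enrichment, treat with 800 units for 1 hour at 30°C and pH 8.0, with 2 mM MnCl₂, 2 mM DTT and 1 mM EDTA. Expect ordinary phosphopeptides to fall while the two-phosphate adduct stays on top. This costs an extra run and supports the adduct as a class, without confirming every site.

Then decide from your spectra. If fragments put the extra phosphate on a serine, threonine or tyrosine other than the crosslinked residue, treat that match as a crosslinked phosphopeptide. If its position is ambiguous, run the phosphatase control before interpreting the match. If +385.9916 Da adds no convincing matches, drop it for that dataset. If it adds them, keep it in even your shortest search list.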